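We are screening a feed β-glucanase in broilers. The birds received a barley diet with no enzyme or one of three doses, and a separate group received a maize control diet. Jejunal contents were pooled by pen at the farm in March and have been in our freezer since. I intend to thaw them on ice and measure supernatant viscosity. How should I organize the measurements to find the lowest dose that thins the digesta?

Give every pen two readings, one unheated and one after 10 minutes at 80°C. Barley β-glucan may contribute almost no viscosity after freezing and gentle thawing, which would leave your enzyme with no apparent thickening to remove.

Spin the thawed, mixed contents for 10 minutes at 12,000 × g. Heat a tightly capped portion of supernatant, mix it, cool it, and measure it beside its unheated partner at one temperature and shear rate. The maize samples need the same treatment because background viscosity also climbs with heat.

Barley's effect is heated unsupplemented barley minus heated maize. Each dose's effect is its heated value minus heated unsupplemented barley. Fit the dose response on a log scale and present both sets of readings.

The evidence for this step is limited and comes from pigs, so check it on a few broiler samples measured fresh and again after storage. Keep handling times short and equal, since residual enzyme can work in the tube. Confirm your chosen dose on fresh digesta, because heated values may differ from viscosity in the bird.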